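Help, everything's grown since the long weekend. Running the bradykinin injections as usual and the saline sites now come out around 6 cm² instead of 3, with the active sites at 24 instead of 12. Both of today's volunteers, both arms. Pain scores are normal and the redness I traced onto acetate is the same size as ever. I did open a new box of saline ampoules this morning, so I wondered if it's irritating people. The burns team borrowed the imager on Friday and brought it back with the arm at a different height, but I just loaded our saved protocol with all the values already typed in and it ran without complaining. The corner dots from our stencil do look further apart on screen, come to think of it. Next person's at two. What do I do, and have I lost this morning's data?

Your data are very probably recoverable. The imager is almost certainly closer to the skin, while the saved protocol calculates area using the old distance. That explains the wider dot spacing and both areas doubling. Unchanged tracings and pain scores argue against the saline.

Before two, do the following.

1. Leave the head where it is, measure its distance to skin level, and image a ruler there with this morning's settings. This is your calibration for rescuing the data.

2. Restore the usual height and angle, then check focus and the other settings. If you can't, enter the true distance.

3. Image a shape of known area, such as a 4 by 4 cm card. If it reads about 16 cm², carry on. Otherwise, include a ruler in every scan, keep tracing, and scale afterwards.

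For this morning, back up the originals, divide the true stencil dot spacing by the spacing the software reports, square that ratio, and multiply each area by it. Expect the dots to appear about 1.4 times too far apart, giving a correction near 0.5, but use the measured value and check against your acetates.

Distance can also affect flux, so flag this morning's absolute values and any areas based on a fixed flux threshold. Log the correction, and mark the correct height on the stand for next time.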